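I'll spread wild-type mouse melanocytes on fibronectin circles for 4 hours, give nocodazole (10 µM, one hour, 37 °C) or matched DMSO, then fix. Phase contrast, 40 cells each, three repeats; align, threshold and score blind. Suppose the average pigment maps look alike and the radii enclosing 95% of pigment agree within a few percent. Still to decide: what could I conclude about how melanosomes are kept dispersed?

An unchanged map is informative only if the drug worked, so I first wonder whether microtubules survived. Nocodazole at 10 µM for an hour at 37 °C is a strong treatment that normally removes most of the network, leaving perhaps a few stable microtubules. To hide a requirement, those remnants would have to sustain an essentially normal distribution across the whole cell. That seems unlikely, and staining a parallel coverslip for tubulin would confirm the depletion.

What else differs from the DMSO cells? Losing microtubules can increase contractility and change cell shape, which would not cancel in the comparison. However, the pattern constrains the footprint, and a shape change would need to offset pigment redistribution almost exactly. Agreement in both the maps and the radii makes that improbable.

I also have to remember that both groups spread for four hours with intact microtubules. The experiment therefore tests maintenance of an existing distribution, and because nocodazole removes inward and outward transport together, it cannot show that microtubules normally carry no melanosomes.

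I would conclude that an intact microtubule network is not needed to keep melanosomes dispersed over this hour in these cells. That fits actin and myosin-Va holding or moving them in the periphery, though it does not demonstrate that mechanism or explain how dispersion first arose. Perturbing actin with and without nocodazole would be the useful next step.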